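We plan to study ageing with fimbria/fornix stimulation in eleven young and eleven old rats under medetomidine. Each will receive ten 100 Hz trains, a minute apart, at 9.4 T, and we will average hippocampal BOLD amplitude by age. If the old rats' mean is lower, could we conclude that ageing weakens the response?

Best answer: Your averages assume that one stimulus produces one kind of response. When subjects can fall into either of two states, a mean also measures how many fell into each.

This preparation has two. In about half of sessions the first hippocampal response lingers, probably through afterdischarges, and late responses are larger as well. If fewer old rats happen to enter that state, you would see a decline even if age did nothing. Discarding train one won't help.

Blind to age, classify each session as prolonged or brief from the first response's recovery time, using traces normalized to the initial baseline. Average trains five to ten within each rat, each against its preceding 12 seconds, and compare ages within a class. Report the class counts and the all-animal comparison too, since age might alter which state occurs and so bias the within-class result.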